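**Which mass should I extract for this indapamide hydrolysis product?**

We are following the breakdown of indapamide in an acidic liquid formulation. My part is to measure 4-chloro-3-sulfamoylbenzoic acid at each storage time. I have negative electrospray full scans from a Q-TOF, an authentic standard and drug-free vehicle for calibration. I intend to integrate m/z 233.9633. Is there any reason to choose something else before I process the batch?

Your choice is right, since 233.9633 is the [M−H]⁻ ion of that acid.

The calculated mass can mislead when the analyte is an easily oxidised amine measured in positive mode. The other half of cleaved indapamide, 2-methylindolin-1-amine, is such a compound. It can lose two hydrogens and show up chiefly 2.0157 Da below its protonated mass, where a tight window misses it. Your analyte contains none of the aminoindoline portion and has no comparable oxidation route. It simply loses its acidic proton in negative mode.

Go ahead with a window of about ±0.003 Da, adjusted to the mass accuracy you actually achieve. Confirm that the peak elutes with your authentic standard and that the vehicle blank is clear there. Where the signal allows, the chlorine isotope peak about 2 Da higher, at roughly a third of the intensity, adds support. Prepare calibrants in the vehicle to account for ion suppression, and read each storage sample against that curve.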